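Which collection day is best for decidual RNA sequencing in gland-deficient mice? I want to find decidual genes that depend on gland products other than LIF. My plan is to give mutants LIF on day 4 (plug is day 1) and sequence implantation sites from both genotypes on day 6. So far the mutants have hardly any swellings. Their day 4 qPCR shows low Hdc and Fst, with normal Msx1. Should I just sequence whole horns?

Whole horns would mostly compare implanted with unimplanted tissue. You need attachment first, and low Hdc and Fst suggest your LIF arrived before progesterone priming was complete. Normal Msx1 does not exclude that.

Profile Ihh, Hdc, Fst and Ltf in mutants on days 4 and 5 against day 4 controls. If they normalize on day 5, inject 50 µg LIF intraperitoneally at 09:00 that day. Check blue dye and COX2 on day 6, including vehicle-treated mutants. This timing rests on one line, so let your profile decide.

Then match by time since attachment, pairing day 7 mutants with day 6 controls. Even so, reduced Bmp2 and Wnt4 could reflect insufficient priming, which you might wrongly attribute to missing gland products.

To test that, put both genotypes into diapause. Remove the ovaries on the morning of day 4 and give 2 mg progesterone subcutaneously each day from day 5 until collection. On day 9, add 25 ng subcutaneous estradiol and 50 µg LIF. Verify attachment on day 10 and sample on days 11 and 13. Differences that persist are better candidates for gland dependence.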